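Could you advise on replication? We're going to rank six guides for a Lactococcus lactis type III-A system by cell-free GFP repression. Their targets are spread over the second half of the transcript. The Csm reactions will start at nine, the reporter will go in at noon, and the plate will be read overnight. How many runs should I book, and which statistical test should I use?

Book three independent experiments and use Welch's t-test, but run a pilot first. All your replicates will share one unvalidated timetable. Repetition reduces random error, but it can't recover a signal that the procedure removes every time.

Your morning incubation might do that, leaving six guides that look equally useless. Although pre-expression boosts Cascade repression, it can wipe out repression by Ligilactobacillus salivarius Csm. We don't know the reason, so I can only suspect the same in Lactococcus.

Make simultaneous addition your default, with 1 nM effector plasmid and 0.5 nM reporter, and reserve the reader for 16 hours from nine. Add several guides near the transcript's start, as there are hints that late sites hide activity. In the pilot, find one that represses, then try it on both timetables with separate nontargeting controls. Unless the delay helps, add all plasmids together for the ranking.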